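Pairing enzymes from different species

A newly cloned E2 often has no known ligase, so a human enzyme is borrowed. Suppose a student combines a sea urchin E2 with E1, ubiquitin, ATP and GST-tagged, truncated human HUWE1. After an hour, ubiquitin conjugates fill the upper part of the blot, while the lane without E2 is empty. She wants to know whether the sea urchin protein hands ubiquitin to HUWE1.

Her blot cannot decide this. Truncated HUWE1 can produce the same pattern with an E2 variant lacking a catalytic cysteine, although the evidence is slight and the mechanism unknown. She should incubate the E2 with E1, ubiquitin and Mg-ATP, seeking a thioester band that reduction destroys. She should then repeat the ligase reaction with a folded active-site alanine mutant. Charging, together with a cysteine-dependent smear, supports transfer. Ubc13 relatives need charging tested without their variant partner, ligation tested with and without it, and a search for single ubiquitin additions and unanchored chains before being judged inactive.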